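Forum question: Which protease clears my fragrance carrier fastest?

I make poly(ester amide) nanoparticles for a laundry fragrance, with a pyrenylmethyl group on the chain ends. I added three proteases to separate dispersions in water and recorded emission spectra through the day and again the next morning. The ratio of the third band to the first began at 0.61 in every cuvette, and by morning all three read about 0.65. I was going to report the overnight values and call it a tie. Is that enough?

Best answer: No, plot the daytime spectra. These particles start with a water-like I_III/I_I, and degradation raises it to about 0.67–0.69. It can then slip back, so 0.65 could mean either early or late degradation. Calculate each ratio minus its intact baseline, check that the rise is absent without enzyme, and rank the proteases by time to the peak, with the earliest being fastest. The peak comes before degradation is complete, and the decline is not recovery. Evidence across enzymes is thin, so check your ranking against the loss of light-scattering count rate.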